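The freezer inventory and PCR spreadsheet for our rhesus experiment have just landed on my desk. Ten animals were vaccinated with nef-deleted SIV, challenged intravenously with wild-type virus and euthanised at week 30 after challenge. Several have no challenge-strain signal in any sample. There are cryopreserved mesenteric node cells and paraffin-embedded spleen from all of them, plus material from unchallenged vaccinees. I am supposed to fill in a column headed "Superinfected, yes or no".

Two answers won't be enough. By week 30, an animal could have suppressed challenge virus below PCR detection while retaining evidence of its Nef protein. I'll thaw the node cells and test T cell responses to Nef peptides, excluding everything our vaccine still encodes. I'll also have coded spleen sections stained for wild-type Nef. Neither readout has established accuracy, so I'll run our unchallenged vaccinees alongside.

Animals with only repeatable traces will get a separate entry, "probable controlled or cleared infection", between overt superinfection and no evidence of infection.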